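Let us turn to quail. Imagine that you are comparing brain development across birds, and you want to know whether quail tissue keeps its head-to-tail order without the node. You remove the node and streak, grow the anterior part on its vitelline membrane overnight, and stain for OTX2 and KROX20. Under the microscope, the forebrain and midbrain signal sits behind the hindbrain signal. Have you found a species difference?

You cannot tell yet. In chick, an open slot and loose confinement let the neural plate halves collide and protrude backwards, reversing the markers mechanically. Your cut leaves the same slot. So push its edges together with an eyelash knife, and burn spots in the membrane close around the entire explant with a soldering iron at about 250°C. Do both, so that the midline can heal and hold its orientation. The evidence is limited to chick examples, so pilot the burn distance and film your quail explants before comparing species.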